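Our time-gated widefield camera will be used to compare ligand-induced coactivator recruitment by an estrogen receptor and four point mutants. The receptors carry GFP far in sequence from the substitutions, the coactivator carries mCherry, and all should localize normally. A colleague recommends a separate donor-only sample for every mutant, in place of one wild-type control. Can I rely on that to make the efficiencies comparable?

Your camera samples fluorescence at successive delays after each pulse, and the decay it sees combines the donor's intrinsic relaxation with energy transfer. The reference separates the two. A mutant construct's baseline can differ from wild type's by as much as transfer shortens it, despite normal behavior in cells. With one control, a longer-lived mutant loses apparent FRET and a shorter-lived one gains it.

Your receptors might have no such offset, but your colleague's remedy removes this error wherever it occurs. It measures the baseline directly and needs no explanation of the shift.

Each session, express every donor construct with and without the tagged coactivator. Measure about ten donor-only nuclei per variant, matching ligand treatment and camera settings. Collect enough gates to fit amplitude-weighted lifetimes, then calculate E = 1 − τDA/τD from that variant's values with acceptor (τDA) and without (τD). For any shifted baseline, obtain a spectrum before using intensity ratios or a Förster radius.

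Keep all five references unless their differences prove negligible beside the recruitment signal, and compare the receptors by E.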